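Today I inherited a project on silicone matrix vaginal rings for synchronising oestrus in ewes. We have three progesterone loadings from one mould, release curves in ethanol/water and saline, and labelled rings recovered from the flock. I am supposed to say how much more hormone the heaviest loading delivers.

It may deliver hardly any more. Scant vaginal fluid can apparently saturate despite ongoing absorption, capping release while ethanol/water still separates the rings. Overlapping saline curves would warn me, but I cannot assume that thin human evidence transfers to sheep. I will calculate loading minus residual drug for the recovered rings. Similar losses from mostly full rings would support a ceiling. Then I will divide each loading's fitted sink rate constants by its own (1 + γ), chosen to reproduce its mean loss. One common factor would predict gains that may not exist.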